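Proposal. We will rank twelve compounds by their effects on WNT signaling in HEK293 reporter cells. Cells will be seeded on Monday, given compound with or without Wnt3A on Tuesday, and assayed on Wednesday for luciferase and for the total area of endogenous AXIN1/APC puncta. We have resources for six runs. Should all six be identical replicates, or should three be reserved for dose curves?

Review. Both allocations take for granted that the host line is a neutral background. This one retains viral genes, and when such a gene's product relocates parts of the pathway under study, every replicate inherits the same distortion.

Adenoviral E1B-55k can sequester endogenous AXIN1, APC, DVL2 and tankyrase in HEK293, typically in a lone perinuclear aggregate 1–4 µm across. That could dominate your area measurement, so you might rank compounds by their effects on the aggregate. Luciferase is no independent safeguard, since depleting E1B-55k can roughly halve maximal Wnt3A induction while resting levels of pathway proteins barely change.

Experience differs among laboratories, so spend the first run co-staining E1B-55k in your reporter stock. Perinuclear position alone won't tell you what a body is. Use a three-dimensional mask with enclosed holes filled, and report associated objects, remaining foci and diffuse signal separately for at least 100 cells per condition.

This masking rule hasn't been benchmarked, and it cannot release trapped protein. I would therefore lengthen the next three runs to include two independent E1B-55k siRNAs and a control, taking both readouts and a confirming immunoblot at about 72 hours. Keep the last two runs for dose curves of the leading compounds in an unrelated line with intact WNT signaling and no E1B-55k.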